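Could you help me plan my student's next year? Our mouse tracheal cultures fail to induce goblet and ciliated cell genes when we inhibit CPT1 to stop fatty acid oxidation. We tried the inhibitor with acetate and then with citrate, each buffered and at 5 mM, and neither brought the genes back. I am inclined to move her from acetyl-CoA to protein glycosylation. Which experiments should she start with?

Keep her on acetyl-CoA until she has tested each supplement without the inhibitor. Both can shut down airway differentiation at your dose, buffered or not, so your two failures could share a cause. Feedback on fatty acid oxidation is suspected but unproven.

Have her run vehicle, inhibitor, supplement and combination side by side in at least three independent cultures, balancing sodium and pH. If the supplement suppresses the genes as much as the inhibitor does, even perfect acetyl-CoA delivery could look like failure. She should then seek a lower, harmless dose and repeat, spending nothing on metabolite measurements until she has one.

In parallel, she should inhibit SLC25A1 and ATP citrate lyase in separate wells from airlift and score mature cells near day 10. Limiting cytosolic acetyl-CoA this way can cost cilia, but experience across labs is mixed. Any negative in her hands needs proof of depletion, such as reduced histone acetylation, plus an attempt with knockdown or BMS-303141.

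If depleted cells still differentiate, glycosylation becomes a sensible project, although the mitochondrial pool remains an open question.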